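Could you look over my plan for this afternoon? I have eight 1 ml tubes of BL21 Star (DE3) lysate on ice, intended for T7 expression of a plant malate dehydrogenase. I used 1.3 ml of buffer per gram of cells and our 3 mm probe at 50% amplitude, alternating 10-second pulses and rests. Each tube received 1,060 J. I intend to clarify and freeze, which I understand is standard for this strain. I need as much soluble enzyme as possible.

I would add an incubation before freezing. The standard advice holds near 540 J/ml, the optimum for your setup, whereas your tubes received 1,060 J/ml. That much energy lowers extract activity, and freezing now would forfeit what you could regain through run-off, a warm incubation of the cleared lysate. Using T7 polymerase does not remove this need.

Pool the tubes, bring DTT to 3 mM, and centrifuge for 10 minutes at 12,000 × g and 4°C. Freeze a few aliquots of supernatant as controls. Give the remainder an hour at 37°C, repeat the centrifugation, and flash-freeze the liquid in small portions.

Tomorrow, start triplicate reactions with both versions and leave them for 20 hours at 30°C. Measure soluble dehydrogenase itself, since GFP may favor a different extract. I expect the incubated version to win, although the size of the benefit is poorly established and you may not regain everything.

Next time, stop at about 540 J per tube and freeze after the first spin. That usually gives the best extract.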